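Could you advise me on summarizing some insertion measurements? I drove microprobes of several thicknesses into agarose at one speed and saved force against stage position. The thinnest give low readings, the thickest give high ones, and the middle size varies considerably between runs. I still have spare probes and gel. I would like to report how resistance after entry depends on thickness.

The standard analysis regresses mean slope on thickness, but a mean can hide two distinct behaviors. In shallow insertions, slender, sharp probes usually split agarose cleanly with little added force. Thicker ones can generate branched cones and press gel ahead of them, raising the slope by a factor of tens or more. Your middle size may alternate between the two.

Start by dividing each run's post-puncture slope by its pre-puncture slope. For short polyimide insertions, a ratio below roughly 0.3 points to a straight crack. A larger ratio is ambiguous, since friction can make even a sharp probe's force grow severalfold with depth.

The decisive work needs your spares. Repeat the insertions on camera with a crack stain, such as 2 mg/mL DiI in ethanol, and keep logging during retraction. A sizable retraction force implicates friction or adhesion. Then report, for each thickness, how often each crack type occurs, along with its slope and retraction force.

This pattern has not been consistent across labs, so validate the cutoff against your footage.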